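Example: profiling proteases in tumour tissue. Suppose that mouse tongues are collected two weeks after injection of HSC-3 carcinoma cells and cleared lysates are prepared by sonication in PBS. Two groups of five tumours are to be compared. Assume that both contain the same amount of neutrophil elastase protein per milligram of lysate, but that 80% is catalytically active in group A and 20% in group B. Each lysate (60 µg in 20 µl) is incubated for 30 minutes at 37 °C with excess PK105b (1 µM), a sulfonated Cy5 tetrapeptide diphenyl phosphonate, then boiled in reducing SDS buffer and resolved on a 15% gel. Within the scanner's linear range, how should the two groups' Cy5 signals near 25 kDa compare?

I'll begin with what the probe counts. A diphenyl phosphonate bonds covalently to the catalytic serine of a working protease, so each active elastase molecule acquires one Cy5, which stays attached through boiling and reduction. Zymogen and inhibitor-blocked enzyme remain essentially unlabelled. I have 20 pmol of probe, stated to be in excess, and 30 minutes should give extensive and comparable labelling in both groups.

This kind of assay is established with purified enzyme and neutrophil lysates, where elastase is soluble, abundant and the main target of its size. Does a tongue tumour share those properties? Extraction in PBS could leave some cationic elastase in the pellet, and tissue inhibitors could capture some after lysis. However, the amounts and active fractions here are specified for the lysates, so those losses cannot alter my comparison.

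I also wonder whether proteins could bind the probe through its dye. Sulfonation makes Cy5 less sticky, and noncovalent binding should not survive boiling in SDS, after which free probe runs near the dye front. I can dismiss that as a substantial source of a 25 kDa band.

Covalent labelling of a similarly sized protease, such as proteinase 3, is more credible. An equal background in both groups would compress the ratio, but it would have to be twice group B's elastase signal to reduce fourfold to twofold. With an elastase-preferring peptide, and without the load of digestive proteases found in gut samples, I expect a smaller contribution. Immunoprecipitating elastase from labelled lysate would confirm the band's identity.

I therefore expect group A's Cy5 signal near 25 kDa to be about four times group B's, reflecting 80% versus 20% active enzyme, with any cross-reactivity lowering the ratio somewhat. The difference reports active elastase even though total elastase protein is equal.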